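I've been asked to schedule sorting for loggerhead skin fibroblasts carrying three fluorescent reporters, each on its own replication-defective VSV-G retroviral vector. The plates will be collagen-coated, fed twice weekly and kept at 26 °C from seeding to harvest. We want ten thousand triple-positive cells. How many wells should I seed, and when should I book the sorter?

The well count depends on delivery, and here delivery simply inherits the conditions used for upkeep. What suits a host over months needn't suit a foreign tool that has a few hours' work to do. These vectors come from mammalian viruses and transduce loggerhead cells poorly at 26 °C, probably because enzymes such as integrase want more heat.

Three vectors compound the loss. With independent infection, the triple-positive fraction is the single-vector efficiency cubed. A little over a third each gives about 5%, and halving the efficiency leaves an eighth of that. I could arrive at the sorter with far too little to collect.

So the infection gets its own temperature. At biosafety level 2, I'll give cells at 40% confluence 2 mL per well of equal parts filtered supernatant and medium, with 4–8 µg/mL polybrene. They'll spend 16 hours at 37 °C, which they tolerate, then return to 26 °C in fresh medium. At 5% I need 200,000 cells before sorting losses, so I'll seed enough wells for several times that, check the actual fraction on day three, and book day seven.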